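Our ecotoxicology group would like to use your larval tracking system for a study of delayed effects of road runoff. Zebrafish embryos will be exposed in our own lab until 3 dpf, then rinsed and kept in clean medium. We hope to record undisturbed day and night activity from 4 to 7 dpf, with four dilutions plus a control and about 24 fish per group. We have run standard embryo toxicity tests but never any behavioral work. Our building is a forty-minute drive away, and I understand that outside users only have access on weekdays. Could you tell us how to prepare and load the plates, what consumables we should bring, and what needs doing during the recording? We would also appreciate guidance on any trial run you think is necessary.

Weekday access works if you spawn on Friday, rinse and travel on Monday (3 dpf), and record from Tuesday evening to Friday.

1. Bring flat, square-well 96-well plates, clear optical qPCR film, about 500 ml of medium, wide-bore pipettes, gloves and spare larvae. Transport them in an insulated box near 28°C.
2. Let them acclimate overnight at 28°C on a 14:10 light cycle matching your incubator.
3. Your 120 fish need two plates, so randomize all five groups across both, with extras in the spare wells. Confirm with us whether they can run together; otherwise use successive weeks.
4. On Tuesday evening, load one larva per well and fill to the rim, about 650 µl. Exclude and tally malformed larvae, and note swim bladder inflation, since both affect swimming.
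5. Dry the rims, press film down around every well and leave it sealed and unfed throughout. Healthy larvae tolerate this, and it avoids the salt swings and disturbance of daily refills.
6. On Friday, check every larva and export the data with your plate map. Exclude wells with leaks or bubbles, which can disrupt tracking.

Please run one pilot plate first, including the drive. Set tracking thresholds with the film on and count wells lost to bubbles. Look for reliable tracking, clearly lower night activity and control survival above about 95%. Exposed larvae may tolerate sealing less well, so include your strongest runoff, with unsealed siblings for comparison. If sealing harms them, run all groups open and arrange daily top-ups. For the study, aim for three independent clutches.

Recording beyond 5 dpf requires animal ethics approval in many places, so check that early, including permission to withhold food and move fish between sites.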